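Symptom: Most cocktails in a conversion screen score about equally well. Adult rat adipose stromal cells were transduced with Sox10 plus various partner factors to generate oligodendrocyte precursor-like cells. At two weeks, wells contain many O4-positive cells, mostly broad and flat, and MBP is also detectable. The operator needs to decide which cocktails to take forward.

Cause: Sox10 alone induces O4 and proliferation without full conversion, so incomplete cocktails score well. MBP, MOG, CNPase and O1 are already detectable in untreated cells. Two weeks is also too soon, since the first converted cells appear at three to four weeks.

Remedy: Score later, using myelin-associated glycoprotein (MAG) together with shape. Although usually a marker of myelination, MAG appears early here and is absent from the starting cells.

1. Include vector-only and Sox10-only wells in the screening medium. Reject any ranking marker widespread in either.
2. Keep the transgenes on in serum-free medium with EGF, bFGF and PDGF-AA.
3. Fix parallel plates at about four and six weeks in 4% paraformaldehyde for ten minutes.
4. Stain MAG and nuclei, permeabilizing if the antibody requires it. Stain O4 in unpermeabilized sibling wells as support only.
5. Set the MAG threshold on vector-only wells. Count MAG-positive cells with a small soma and branched processes as converted. Branching with O4 may still admit partly converted cells.
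6. Image whole wells, because early colonies are sparse and no field count has been validated.
7. Rank by 100 × converted cells / intact nuclei, against Sox10 alone. Report colony counts and the Sox10-positive fraction too, since selective growth affects percentages.
8. Test hits for endogenous Olig2 with untranslated-region primers, for connexins 29 and 47, and for ensheathment of multiple axons in neuronal coculture. Check myelin protein zero and periaxin, because Schwann cells also make MAG.
9. Switch the transgenes off for two weeks to test stability.

The evidence is qualitative and from one laboratory, so compare your O4 and MAG wells to gauge the overcount. Compact myelin has not been shown consistently.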